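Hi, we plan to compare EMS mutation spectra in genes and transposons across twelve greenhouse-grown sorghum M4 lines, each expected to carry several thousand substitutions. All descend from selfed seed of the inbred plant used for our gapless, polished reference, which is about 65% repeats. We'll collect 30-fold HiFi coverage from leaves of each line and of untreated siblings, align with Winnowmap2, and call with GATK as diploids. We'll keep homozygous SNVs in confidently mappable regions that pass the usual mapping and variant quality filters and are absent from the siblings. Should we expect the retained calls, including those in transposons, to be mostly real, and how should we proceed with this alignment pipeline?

With several thousand substitutions expected per line, most of the surviving ones homozygous by M4, I would need false calls in the thousands to spoil the overall set, or perhaps hundreds concentrated in transposons to distort that comparison. What could supply them?

My best candidate is reads from one transposon copy landing on another, so that differences between copies look like mutations. A copy missing from the reference would do this consistently, even with high mapping quality. But this reference is gapless and comes from the lines' own progenitor, so missing copies should be rare. HiFi reads of around 15 kb usually reach distinguishing sequence, and long identical repeats will fail the mappability filter. Misplaced reads would also mix with the correct ones and look heterozygous. To survive, an artifact would have to dominate the locus in a mutant while being absent from siblings aligned the same way. An occasional new rearrangement might manage that, but I can't see a route to hundreds.

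Reference errors would look homozygous, but they would appear in the siblings too. Residual heterozygosity could become fixed differently among descendants, although an inbred founder has little, and sibling subtraction reduces it further. Spontaneous substitutions over these few generations should number in the tens per line. As for sequencing error, GATK was developed around short reads, but HiFi's main weakness is homopolymer indels, and nearly unanimous support for a wrong base at 30-fold coverage is very unlikely.

Filtering will remove more transposon sequence than genic sequence, especially among young elements. That limits the comparison to the callable genome without making the retained calls false, and the ordinary normalization by callable bases and sequence context handles the unequal denominators.

I therefore expect the great majority of retained calls to be real, including those in transposons, and see little risk of alignment artifacts shaping the spectra. I would go ahead with Winnowmap2 and GATK as planned.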